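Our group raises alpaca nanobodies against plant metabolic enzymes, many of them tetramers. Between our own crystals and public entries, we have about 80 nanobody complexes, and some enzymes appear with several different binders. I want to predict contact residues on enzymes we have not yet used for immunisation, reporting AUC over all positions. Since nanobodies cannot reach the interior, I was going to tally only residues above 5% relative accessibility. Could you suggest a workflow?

Leave out the 5% threshold. Interior positions count as negatives in your AUC, and their distinctive composition is much of what makes a neighbourhood propensity score work. Without them, the table learns mostly the faint difference between bound and unbound surface. You should not expect an exposure term to make up the whole deficit.

1. Keep homologous enzymes in the same fold, and estimate the table and parameters from training folds only.

2. Mark residues within 4 Å of the nanobody as epitope. Everything else, however deeply buried, forms the background. Give repeated sequences less weight, add pseudocounts, and take L(a) = log[p_epitope(a)/p_background(a)] for amino acid a.

3. Measure neighbourhoods and exposure on the complete tetramer, or other biological assembly, with nanobodies deleted.

4. Give each position a patch score by totalling (1 − 0.8d/k) × L for all residues at Cα distance d up to k. Scan k between 4 and 28 Å. Broad patches of roughly 22 Å are a sensible first guess, and sequence smoothing is unnecessary.

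5. Tune α in (1 − α) × patch score + α × exposure. For exposure, count neighbours in the half-sphere towards the side chain and reverse the sign. Try relative accessibility too, selecting on the blend's performance. The improvement will probably be near 0.01 AUC.

6. For enzymes with several binders, do not count one nanobody's site among the negatives for another.

7. Test patch score, exposure and blend on matching folds, with per-enzyme AUCs averaged by family and differences paired by family. Review high-scoring errors for unmodelled subunits, glycans or membrane.

Nanobodies may favour different sites from conventional antibodies, so run your thresholded table through step 7 as well, switching only if it wins. Remember that the unfiltered scores mix surface recognition with binding preference. Ranking just the accessible positions would need its own comparison of the tables by surface-only AUC.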